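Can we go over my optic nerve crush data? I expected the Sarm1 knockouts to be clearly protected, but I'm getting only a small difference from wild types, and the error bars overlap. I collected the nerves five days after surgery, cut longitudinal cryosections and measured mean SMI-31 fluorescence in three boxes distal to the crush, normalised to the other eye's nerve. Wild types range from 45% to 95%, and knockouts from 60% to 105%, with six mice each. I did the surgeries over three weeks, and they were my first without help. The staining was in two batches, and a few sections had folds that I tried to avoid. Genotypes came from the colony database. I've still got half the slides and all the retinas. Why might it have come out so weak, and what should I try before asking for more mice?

I suspect the readout most. SMI-31 stains debris and depends on phosphorylation, so mean intensity at five days can miss substantial protection. Rescore your images blind for continuous versus fragmented axons at fixed distances from the crush.

Incomplete crushes come next, given wild types reaching 95%. Look for axons running through the lesion, and plot results by surgery date and staining batch. Stain the remaining slides together for beta III tubulin and CD68, and regenotype from spare tissue, since heterozygotes are poorly protected.

Retinal c-Jun staining can help confirm injury, though Sarm1 loss may dampen it. Don't expect the knockout to save ganglion cell bodies.

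If it remains unclear, pilot a few supervised crushes collected at 10 to 14 days, counting axons in PPD-stained resin cross sections.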